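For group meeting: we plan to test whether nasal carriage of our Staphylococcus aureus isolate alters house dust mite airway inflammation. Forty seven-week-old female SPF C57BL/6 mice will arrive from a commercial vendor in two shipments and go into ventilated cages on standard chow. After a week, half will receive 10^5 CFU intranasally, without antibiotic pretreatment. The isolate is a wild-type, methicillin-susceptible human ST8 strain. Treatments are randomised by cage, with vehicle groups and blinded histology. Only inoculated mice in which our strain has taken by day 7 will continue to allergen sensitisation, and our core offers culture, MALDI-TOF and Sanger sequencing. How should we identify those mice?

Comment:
Our obvious route is to plate a day-seven sample on selective agar and confirm colonies by MALDI-TOF. That would separate S. aureus from the other staphylococci mice carry, such as S. xylosus. Leftover inoculum shouldn't mislead us much, because a week is ample for mucociliary clearance of bacteria that never established. Gentle swabbing may miss light carriers, but since positives are the ones we advance, that mostly costs us animals.

The harder step is from finding S. aureus to finding ours. SPF status only excludes the organisms on the vendor's list, and S. aureus is often tolerated. Breeding colonies can carry mouse-adapted strains that pass from mother to pup and persist, and our two shipments could come from different rooms. Without antibiotic pretreatment, a resident strain could well keep out a modest dose of a human isolate. We would then enrol precisely the mice in which inoculation failed, while some vehicle animals would be carriers too. Randomising cages cannot correct that misclassification.

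Methicillin plates won't distinguish our susceptible isolate, it has no introduced marker, and routine MALDI-TOF stops at species. Sequencing 16S would be no better. The spa repeat region, however, varies between lineages and needs only PCR and the core's Sanger service. Mouse residents often belong to other lineages, such as CC88, although we can't assume ours will differ without looking. Because carriage can be mixed, a single colony could also miss our strain.

So we should culture the nares at day seven and count a mouse as colonised only when its isolate matches our stock's spa type, testing several colonies per animal. As a precaution, we should culture nasal and faecal samples from both shipments before inoculation, vehicle cages included, and replace any carrier cages with screened stock. Resident carriage is a real risk, though these particular mice may be clean. With a negative baseline and a matching type, we can be very confident that our strain has taken.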